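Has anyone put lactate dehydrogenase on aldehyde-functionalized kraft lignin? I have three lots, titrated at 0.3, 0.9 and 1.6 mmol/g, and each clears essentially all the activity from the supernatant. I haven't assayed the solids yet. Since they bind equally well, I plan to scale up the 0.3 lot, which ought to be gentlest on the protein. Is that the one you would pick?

Choosing the fewest aldehydes is standard for agarose, but it assumes that the surface between them is harmless. Lignin adsorbs protein by itself, and contact with that hydrophobic surface probably costs more activity than additional bonds do. Your sparsest lot could be many times less active while clearing the supernatant just as well.

I would start with the 1.6 lot. Support for this trend is limited, so confirm it before scaling up. Load all three at 5 mg protein per gram for the same time, wash them, and rank them by activity per gram of solid. Also work out recovery, which is bound specific activity divided by free specific activity.

Alongside these, offer enzyme to lignin whose aldehydes you have already quenched with sodium borohydride. If that binds strongly and your recovery is poor, mask the surface. Soak aldehyde lignin overnight in 10 mg/mL polyethyleneimine at pH 10, reduce with borohydride, wash, and add enzyme for an hour in 10 mM phosphate at pH 8. Even then, expect to lose most of the free enzyme's activity.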